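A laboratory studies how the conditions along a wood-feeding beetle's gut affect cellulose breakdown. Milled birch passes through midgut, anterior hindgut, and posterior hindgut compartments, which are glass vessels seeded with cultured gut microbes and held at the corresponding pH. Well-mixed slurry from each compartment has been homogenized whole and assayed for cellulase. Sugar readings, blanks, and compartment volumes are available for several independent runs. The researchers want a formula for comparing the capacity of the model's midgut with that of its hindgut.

A cellulase reading arises when enzymes in a sample release reducing sugar from a substrate. Homogenization lets enzymes contribute regardless of where they originally sat. For a gut compartment, the measured total is therefore T = L + W, where L is activity in the lumen and W is activity in the wall tissue.

Capacity to attack solid food depends on L. In an insect's midgut, the peritrophic membrane separates wood from the epithelium, yet W can make up most of T. If the hindgut's activity is mainly luminal, ranking by T can reverse the ranking by L. Contents and walls must then be separated before homogenization.

Here the walls are glass. There is no epithelium to contribute enzymes, so W = 0 and T = L. The whole homogenates are the right samples, and the ordinary calculation follows.

1. Subtract the matching blanks, because slurry and substrate may already contain reducing sugar. Convert the remainder to µmol with a standard curve.
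2. Divide by the incubation time in minutes to obtain the rate r. Use readings taken at the compartment's pH while sugar release was still linear.
3. Divide r by the assayed volume v and multiply by any dilution factor d. This gives activity per volume of original slurry. Because the particles stayed in the sample, enzymes attached to them were not discarded.
4. Multiply by the compartment's slurry volume V, in the same units as v, to obtain T = r × d × V / v.
5. Add the anterior and posterior hindgut totals, and compare that sum with the midgut total within each run. Report the individual compartments too, along with the variation among runs.

The larger total identifies the region of the model with more cellulase capacity. How much birch is actually digested there also depends on how long the particles remain.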